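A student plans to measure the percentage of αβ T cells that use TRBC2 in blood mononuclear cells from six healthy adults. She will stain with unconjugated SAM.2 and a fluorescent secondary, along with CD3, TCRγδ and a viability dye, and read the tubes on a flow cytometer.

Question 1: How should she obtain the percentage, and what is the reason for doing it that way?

She should co-stain with the anti-TRBC1 clone JOVI.1 and validate the pair before counting. Used indirectly, SAM.2 scores fewer cells than JX1.1, sometimes little over a third against nearly two-thirds. The cause is unsettled: weak binding and unsuitable staining conditions are both possibilities. Evidence for the ranking is limited and labs get different results, so she must test her own reagent.

Question 2: What does a valid stain look like?

Live, single CD3+TCRγδ− cells from several healthy donors form two distinct clusters, with few cells positive for both chains or neither. Each secondary must recognize only its own primary, and the other antibodies must not weaken JOVI.1.

Question 3: What if TRBC1 resolves cleanly but many cells are double negative?

She should suspect missed TRBC2+ cells, because nearly every healthy αβ T cell carries one chain. Normalizing to single positives would leave bias. She should compare reagents, adopt the one that separates best, and report TRBC2+ cells out of all αβ T cells, double negatives included.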